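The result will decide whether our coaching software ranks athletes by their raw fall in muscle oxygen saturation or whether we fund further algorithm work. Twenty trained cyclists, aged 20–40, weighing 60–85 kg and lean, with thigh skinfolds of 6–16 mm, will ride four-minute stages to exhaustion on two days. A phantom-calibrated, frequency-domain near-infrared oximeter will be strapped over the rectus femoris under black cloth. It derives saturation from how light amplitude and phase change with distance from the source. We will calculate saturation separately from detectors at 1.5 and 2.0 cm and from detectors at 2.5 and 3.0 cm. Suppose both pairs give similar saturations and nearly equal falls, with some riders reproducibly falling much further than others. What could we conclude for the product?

Skinfolds are double layers, so your riders have roughly 3–8 mm of skin and fat over the muscle. Light samples to about half the source-detector distance, or 8–10 mm for the near pair and 13–15 mm for the far pair. Even for the far pair, the covering therefore ranges from about a fifth to over half of the sampled depth. Fat barely desaturates during exercise, so if muscle supplied 90 percent of one rider's reading and 50 percent of another's, an identical 30-point fall would appear as 27 and 15 points. That difference would repeat on both days.

It is tempting to think that agreement between the pairs excludes this, since the far pair should see more muscle. However, each pair measures how the signal changes with distance. Light fades by a factor of about three over roughly 10 mm in fat, compared with 6 mm in muscle, so fat remains an easy sideways route to all four detectors. Moving outward by a centimetre may therefore change the mixture only slightly, leaving both pairs similarly biased. Phantom calibration corrects the instrument's response, but it does not remove the assumption that the tissue is uniform.

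Other explanations seem weaker. Black cloth deals with ambient light, and changes in a millimetre or two of skin largely cancel between detectors. Strap placement or effort could shift a reading by several points, but chance variation would hardly reproduce large differences in the same riders on separate days.

You could conclude that the fall is repeatable and insensitive to these spacings, but I am confident that this alone would not justify ranking athletes by it. There is a substantial risk that you would partly be ranking thigh fat. Before deciding, measure fat thickness under the probe by ultrasound and plot each rider's fall against it. If thicker coverings go with smaller falls, as I think likely, put the money into the algorithm.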